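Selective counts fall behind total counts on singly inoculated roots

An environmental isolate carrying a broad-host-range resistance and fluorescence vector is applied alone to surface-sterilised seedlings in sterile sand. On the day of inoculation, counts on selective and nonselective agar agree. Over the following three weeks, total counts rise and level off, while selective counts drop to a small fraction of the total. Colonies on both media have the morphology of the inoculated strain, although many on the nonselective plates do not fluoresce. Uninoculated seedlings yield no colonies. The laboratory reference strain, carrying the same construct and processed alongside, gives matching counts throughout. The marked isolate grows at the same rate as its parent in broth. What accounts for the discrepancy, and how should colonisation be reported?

The isolate is almost certainly losing the plasmid. Without antibiotic, plasmid-free cells arise and accumulate as the population grows on the root. Nonfluorescent colonies with the right morphology, together with clean uninoculated controls, fit this well. Stability depends on the host, so the reference strain is no guarantee, and normal growth in broth says little about whether the plasmid is reliably inherited.

To confirm it, patch at least 100 colonies from the nonselective plates onto selective agar, score their fluorescence, and test a subset by PCR for the vector.

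- Colonies that are dark, sensitive and PCR-negative have lost the plasmid. Matching a few to the parent by BOX-PCR confirms their identity.
- Fluorescent colonies that grow when patched indicate that some cells fresh from roots plate poorly on the antibiotic. This could add to the gap, and a lower concentration or a brief nonselective recovery should help.
- Dark colonies that remain resistant and carry the vector indicate a damaged or poorly expressed reporter, which would not by itself explain the low selective counts.

Report colonisation from the nonselective counts, as log CFU per gram of root or per root system. These are valid here because the isolate is the only organism present. Give the selective count as a percentage of the total at each date, labelled as marker retention. The result is that the isolate colonised and reached a stable population, and the experiment need not be repeated to show that. Fluorescence images from later dates will, however, show only part of that population.

Before any work in mixtures or unsterile soil, where plasmid-free cells would be mistaken for other organisms and make the isolate look uncompetitive, move the marker into the chromosome, for example with mini-Tn7. If that fails, try a spontaneous rifampicin-resistant mutant checked for fitness, or a vector stabilised with a partitioning locus. Such a locus does not guarantee retention, as some wild rhizobia readily lose even vectors carrying RK2 par genes. Test the replacement through about 50 generations without antibiotic and again on roots for the full three weeks, since retention there can differ from that in broth. Adding antibiotic to the sand is a poor remedy because it can affect the seedlings.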